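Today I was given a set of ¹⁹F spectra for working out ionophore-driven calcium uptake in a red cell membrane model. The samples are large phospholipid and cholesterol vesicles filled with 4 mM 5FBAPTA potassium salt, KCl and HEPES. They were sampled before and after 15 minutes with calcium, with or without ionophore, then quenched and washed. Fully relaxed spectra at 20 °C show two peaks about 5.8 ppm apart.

Peak areas give the true calcium-bound fraction only when every sizable pool of chelator is visible. In actual red cells that can fail at 20 °C, where some calcium complex appears to bind protein, most likely hemoglobin, and its line sinks into the baseline. There I would wash, lyse, measure at 37 °C and include the broad 7.3 ppm signal as bound.

These vesicles contain only chelator, salt and buffer. With no protein to form that complex, I have no reason to make warm lysates or add anything for missing calcium. The ordinary two-peak calculation is appropriate.

I'll integrate the free peak, F, and the calcium-bound peak, B, and take f = B/(F + B). Multiplying by 4 mM gives chelated calcium per liter of vesicle interior. The average net uptake rate is then 4 mM × (final f − initial f)/15 minutes.

After doing the same for the vesicles without ionophore, I'll report the difference as the ionophore-driven rate. The spectra already in hand are enough for this.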